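Recombinant human NUBP1 from E. coli can purify entirely as a dimer even when it is colorless and essentially free of iron–sulfur cluster. After overnight treatment with the chelator pyridine-2,6-dicarboxylic acid (PDC), it runs as a monomer on gel filtration. This monomer dimerizes when a cluster, built chemically or delivered by the donor protein GLRX3, bridges the C-terminal cysteines of two subunits. Taking the colorless, as-purified protein as the apo state would lead you to call it a permanent dimer and miss this switch.

The as-purified dimer is present after aerobic or anaerobic purification and survives 5 mM DTT. It requires the shared site: changing both cysteines to alanine gives a folded monomer, which stays monomeric even with a cluster at its separate N-terminal site. A stray bridging metal is the likely explanation, although another effect of the PDC incubation is not excluded.

By default, compare treated and untreated protein before assigning an apo size.

1. Incubate the protein overnight at room temperature in 100 mM PDC and 25 mM MOPS, pH 7.0. Include a mock aliquot with salt replacing PDC at matched ionic strength.
2. Run both beside untreated protein at equal concentration by gel filtration in 5 mM DTT. If only PDC gives monomer, use that as your working apo form, though size alone does not prove it metal-free. Otherwise, withhold the assignment until you have checked folding, free thiols and residual metal.
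3. Remove the PDC, then add cluster back to the treated protein and to a fold-checked mutant lacking the shared cysteines. A workable recipe is overnight anaerobic incubation at room temperature in 50 mM Tris, 100 mM NaCl and 5 mM DTT, pH 8.0, with up to a 12-fold excess of FeCl3 and Na2S. Include a sample without sulfide, since iron alone might bridge the subunits.
4. Desalt and measure size, iron and sulfide promptly, since a bridging [4Fe–4S] cluster is gradually lost over hours even without oxygen. Expect a little over half of full-length NUBP1 to dimerize. Most of those dimers appear to carry only N-terminal clusters, so do not equate their brown color with a filled bridge.

The chelator-sensitive dimer occurs in purified NUBP1 with or without its N-terminal site. It is unproven in cells and in related proteins, but allow for it wherever cysteines form a site between subunits. Assign an apo monomer when chelation and mutation both give monomer. Attribute dimerization to the cluster when add-back restores dimer only with the site intact and sulfide present. If iron alone restores it, retest with a cluster donor protein.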